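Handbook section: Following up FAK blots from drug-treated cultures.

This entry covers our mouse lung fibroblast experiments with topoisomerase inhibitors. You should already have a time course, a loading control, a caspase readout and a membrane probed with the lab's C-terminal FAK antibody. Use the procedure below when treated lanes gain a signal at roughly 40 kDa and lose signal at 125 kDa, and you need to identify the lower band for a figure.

This pattern can arise in two ways. Caspases may cut FAK, or DNA damage may induce the C-terminal protein FRNK from an internal promoter while FAK is removed independently. Both can accompany caspase activation.

1. Treat cells whose upstream FAK disruption leaves the FRNK transcription unit intact, alongside wild-type cells. This is the deciding test, because a fragment cannot form without its parent. Complete it before designing cleavage-site mutants.
2. Repeat the wild-type treatment with QVD-OPh and verify inhibition, because FRNK accumulates without caspase activity.
3. Include 0.2 µg/mL actinomycin D or 5 µg/mL cycloheximide with the drug to test for new synthesis. Interpret this cautiously, since either can change apoptosis.
4. Amplify FRNK's noncoding first exon, a FAK-only region and a shared region by RT-PCR, because shared primers alone cannot identify the transcript.
5. Delete the FRNK-specific noncoding region to confirm identity. FRNK should vanish while FAK remains expressed.
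6. Label the band by size and antibody until it is identified, and report FAK loss separately, since timing does not establish a link.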